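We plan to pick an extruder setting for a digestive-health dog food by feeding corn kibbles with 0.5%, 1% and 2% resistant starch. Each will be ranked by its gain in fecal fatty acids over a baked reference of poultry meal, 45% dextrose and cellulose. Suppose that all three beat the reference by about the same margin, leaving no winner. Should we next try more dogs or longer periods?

All those margins would share one baseline. When different doses give the same large effect, the effect may belong to the baseline, and more replication only measures it more precisely.

Your reference carries enough sugar to cause diarrhea, probably by osmosis. That can depress fatty acids, raise pH and rearrange the microbiota, making every kibble look prebiotic. The tie could well be real, since total acids and microbiota may change very little over your fourfold range.

Results differ across laboratories, so first check stool scores, fecal dry matter, intake and weight for each diet. If the reference causes diarrhea, report that as the likely source of the margins. Correcting for water won't rescue it. Compare the tolerated kibbles directly, pair by pair, using the 0.5% food as the baseline provided that its stools are normal.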